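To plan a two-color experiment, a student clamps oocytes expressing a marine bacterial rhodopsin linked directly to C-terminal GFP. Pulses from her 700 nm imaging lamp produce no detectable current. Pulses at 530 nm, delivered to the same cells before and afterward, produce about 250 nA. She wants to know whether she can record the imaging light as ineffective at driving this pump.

Current equals the number of functional surface pumps times the charge moved per cycle times the light-driven cycling rate. When a fusion is silent under all illumination, tag interference or poor delivery could be responsible, and untagged and redesigned constructs are warranted.

Here the green responses establish that functional pumps were present throughout. Only the light changed, so the missing current reflects a negligible cycling rate at 700 nm. She can keep the fusion and report no detectable activation at that intensity, giving the recording noise as her detection limit.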